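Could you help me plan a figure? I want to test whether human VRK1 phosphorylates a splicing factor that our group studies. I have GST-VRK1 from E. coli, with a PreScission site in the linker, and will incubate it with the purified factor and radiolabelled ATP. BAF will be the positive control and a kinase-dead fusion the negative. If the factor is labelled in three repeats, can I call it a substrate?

You first need to see it labelled by VRK1 that has no GST. Free histone H3 shows why: the fusion radiolabels it, yet cleaved, His-tagged and FLAG-tagged VRK1 give no detectable signal, while all of them label BAF. Your factor may or may not behave like H3, and neither repeats nor the BAF control would tell you.

Digest part of your stock with GST-tagged PreScission protease at 4 °C for 22 hours. Pass it over glutathione resin to trap the protease and released GST, and collect the unbound kinase. In a single experiment, give the factor and BAF each to the fusion and to the cleaved enzyme. Match the enzymes by molar concentration and keep the signals unsaturated.

Keep the kinase-dead control, since a persisting band would point to another enzyme. A blank lane there implicates the active site without showing that GST is dispensable.

If cleavage removes the factor's band and spares BAF's, assign that signal to the fusion preparation. If both bands survive, present the factor as an in vitro VRK1 substrate.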